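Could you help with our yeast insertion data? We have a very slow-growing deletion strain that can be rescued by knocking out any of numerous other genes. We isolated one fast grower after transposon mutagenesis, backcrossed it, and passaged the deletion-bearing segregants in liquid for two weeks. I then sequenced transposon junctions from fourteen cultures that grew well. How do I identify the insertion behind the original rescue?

Start by keeping insertions found in at least twelve of the fourteen. Passaging strongly selects new suppressors, and many genes can supply them, so a healthy culture may lack the original insertion however deeply you sequence. If 5% of cultures are such exceptions, insisting on fourteen loses the answer about half the time, whereas twelve retains it about 97% of the time. That rate is a guess, so loosen the cutoff if genotyping suggests more. Check absences by PCR, then cross those isolates to the original suppressed strain. Frequent slow-growing spores indicate a separate suppressor, which leaves your candidate standing.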